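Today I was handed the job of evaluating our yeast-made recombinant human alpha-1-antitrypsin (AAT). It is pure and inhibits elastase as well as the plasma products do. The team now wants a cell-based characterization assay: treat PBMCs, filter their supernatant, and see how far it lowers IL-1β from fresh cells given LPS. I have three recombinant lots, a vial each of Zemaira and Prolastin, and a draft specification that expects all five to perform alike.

Nothing in this paperwork describes Cys232. Filtrate activity tracks that residue's free thiol, and neither purity nor elastase inhibition tells me whether it is capped. Zemaira undergoes reduction during purification and is thiol-rich. Prolastin is thiol-poor, and I expect about zero suppression from it and any recombinant lot resembling it. I cannot borrow expectations from ATP-triggered release, where oxidized AAT is the active form.

First, I will check our process for a reducing step. I will buffer-exchange all five samples, measure thiols fluorimetrically, and divide blank-corrected thiol molarity by protein molarity, taking 4 mg/ml as 77 µM. The exchange itself will not uncap anything.

Second, I will locate any difference by alkylating with iodoacetamide, digesting with trypsin and comparing alkylated Cys232 peptides by mass spectrometry. The facility must skip its usual reduction, which would erase the difference.

Third, I will give PBMCs 4 mg/ml AAT for 30 minutes, omitting serum because it brings its own AAT and antioxidants. After filtering at 3 kDa, I will read thiols immediately. There is no validated cutoff, so I need a known active lot for comparison.

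Fourth, fresh PBMCs will spend six hours in each filtrate with 1 µg/ml LPS, with every product tested in each donor. Untreated-cell, oxidized-AAT and cell-free AAT filtrates should do nothing. Activity in the last would suggest product carryover. I will measure secreted IL-1β, since its mRNA, TNF, IL-6 and IL-8 are not expected to move.

Finally, I will size the full evaluation from this pilot. If our lots are inactive, they become comparators while I obtain thiol-rich material.

The evidence is thin and the mediator unknown. Oxidation also damages methionines, so testing causality means selectively blocking the thiol, and separately reducing an inactive lot, removing the reductant and retesting. My report must say that this assay does not rank antiprotease activity, direct effects of intact AAT or clinical benefit.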